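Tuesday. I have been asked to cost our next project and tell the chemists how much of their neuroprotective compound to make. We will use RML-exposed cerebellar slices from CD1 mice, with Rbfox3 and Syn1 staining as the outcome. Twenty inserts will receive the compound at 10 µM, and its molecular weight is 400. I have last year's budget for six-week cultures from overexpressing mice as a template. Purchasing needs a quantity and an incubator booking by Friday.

I should order compound and book space for at least 24 weeks. My instinct is to double last year's budget, but we would then run out on day 84, probably before any measurable neuronal loss. Wild-type slices can take as long as the mice themselves. Prions plateau at roughly eleven weeks, whereas damage becomes visible at roughly twenty. We therefore need most replicates on days 140 and 168, with the main comparison on day 168. Good cultures can survive that long.

Three 1 mL changes a week for 24 weeks makes 72 mL per insert. If I carry all twenty to the end, that is 1.44 L. At 10 µM, or 4 mg/L, I need about 5.8 mg. Weak cultures can die partway, so I will include a backup batch and request 15 mg to cover both with overage.

I must also cost untreated infected slices and age-matched mocks, since protection means nothing unless those two separate. The onset estimate is thinly supported, but I will trim future budgets only if our own pilot shows earlier damage.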